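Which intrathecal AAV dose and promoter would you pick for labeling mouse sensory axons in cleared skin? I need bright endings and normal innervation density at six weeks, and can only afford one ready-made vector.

I'd buy AAV9-CAG-tdTomato and give about 1 × 10^11 vg in 5 to 10 µL by lumbar puncture. CAG stays strong at six weeks, and tdTomato fills fine endings while avoiding much of skin's green autofluorescence.

- Try that dose and a third of it in a few mice, since heavy expression can injure or kill sensory neurons. Keep the lowest that works.
- Check density with PGP9.5 against skin from uninjected mice, and check the ganglia for ATF3 and for satellite cell nodules, which can mark neurons already lost. Only some axons will carry the reporter, so it can't establish normal innervation.
- If endings are dim, use anti-RFP with a far-red secondary before raising the dose. You'll need that anyway with iDISCO.

Choose hSyn instead if neuronal specificity matters more than brightness. A tail flick on needle entry is a good sign of correct placement.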